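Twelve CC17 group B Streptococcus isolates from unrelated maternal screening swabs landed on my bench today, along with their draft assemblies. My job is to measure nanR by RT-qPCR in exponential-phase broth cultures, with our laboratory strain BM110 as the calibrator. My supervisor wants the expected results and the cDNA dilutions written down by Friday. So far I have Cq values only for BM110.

My first thought was to predict ratios near one, since CC17 is so clonal. But that describes only the core genome. About nine in ten CC17 isolates carry SagCOH1II, a restriction-modification system that destroys incoming DNA and raises nanR transcription by methylating a site just upstream. BM110 lacks it, so it transforms easily and expresses nanR as weakly as a mutant with the system deleted. My calibrator is the outlier.

I will start by comparing its restriction-modification genes with those in the twelve assemblies, counting only intact coding sequences. PCR can settle any gaps. To confirm activity, I will digest genomic DNA with an enzyme blocked by this methylation. Carrier DNA should survive, while BM110 DNA should be cut.

Next I will check for the recognition motif immediately upstream of nanR in each isolate. If I doubt that it is modified, I can request methylation-aware sequencing.

For Friday's prediction, the expected carrier count is n × p = 12 × 0.9, or about eleven. Those should exceed BM110, and any noncarrier should sit near it.

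That gives me a direction, but dilutions need a size. I will run a cDNA dilution series on one carrier and on BM110. At full efficiency, an F-fold increase brings Cq down by log2(F) cycles, and I need both strains within the linear range.

Those two controls will go on every plate. I will compare normalized expression by carrier status, counting each isolate as one replicate. If a noncarrier sits well away from BM110, I need another explanation.

The causal evidence comes from one genetic background, and little is known about naturally negative CC17 isolates, so any I find deserve a close look. I will not extend this prediction to other genes, because most are unaffected by the system in rich broth.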